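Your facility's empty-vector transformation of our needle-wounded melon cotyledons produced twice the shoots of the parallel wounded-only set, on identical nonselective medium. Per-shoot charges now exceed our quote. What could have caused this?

My first check is the vector. "Empty" may only mean that your gene is absent, and a regeneration booster such as GRF-GIF or ipt could double shoot numbers. If the map shows one, we should switch to a plain backbone.

Next is the inoculation. In immature camelina embryos, it can roughly double shoots after needle wounding while doing nothing alone. Melon might respond similarly, though that needs testing. The Agrobacterium could be responsible, since some C58-derived strains secrete cytokinin. Handling could also contribute if only the inoculated pieces received a soak or cefotaxime wash. Comparing wounding alone with wounding plus mock inoculation, the vector-free strain or the strain plus vector, scored per explant, would separate these causes.

Without selection, many of these shoots will be untransformed, so you may be paying for material you can't use. Tell us how many you need, and ask for further harvesting to be paused while we review the charges against your quote. We should base future quotes on a wounded, inoculated pilot, since wounded-only counts aren't an upper limit.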